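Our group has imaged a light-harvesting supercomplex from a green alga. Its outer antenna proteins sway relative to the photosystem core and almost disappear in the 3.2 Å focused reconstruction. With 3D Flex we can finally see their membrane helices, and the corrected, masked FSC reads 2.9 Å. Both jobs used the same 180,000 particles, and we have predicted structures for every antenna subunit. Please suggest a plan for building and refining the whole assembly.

A model refined straight away at 2.9 Å could present noise as antenna side chains and pigment orientations. The two flexible half-maps rely on the same learned motions, which may make their noise agree. A tight mask can hide that agreement by excluding solvent, and the noise-substitution correction deals only with correlation caused by the mask.

Start by making four curves, with the gold-standard focused reconstruction as your control. For each reconstruction, correlate the unfiltered halves once unmasked and once inside an identical tight mask. With half-map Fourier coefficients A and B, each shell's value is Re Σ(AB*) / √(Σ|A|² Σ|B|²).

Give the unmasked pair most of your attention. They should drop sooner than the masked pair and remain around zero through Nyquist. A high-frequency shelf, hump or upturn confined to the flexible reconstruction points to overfitting, so write down its starting resolution. If the control has it too, investigate common causes, including particles picked twice.

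Next, examine local resolution and density in both maps, treating the core and each antenna individually. Improved density together with a clean unmasked curve lets you refine against the flexible map as far as its local resolution allows.

A suspect curve means you should trust nothing in that map at or beyond the onset. Keep it only for antennae resolved much more coarsely. For instance, if the upturn began near 4.5 Å and an antenna were resolved to 7 Å, you would filter to 7 or 8 Å. Place the predictions using distance restraints, without reading side chains. Afterward, refine the full assembly against the focused map, holding it with reference restraints.

Finally, inspect the helices in the filtered density and compute model-map FSC against the control. Publish the half-map curves with and without masking, and state which map supported each subunit. The effect of this artifact on protein density is not established, and passing the check cannot exclude all bias.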